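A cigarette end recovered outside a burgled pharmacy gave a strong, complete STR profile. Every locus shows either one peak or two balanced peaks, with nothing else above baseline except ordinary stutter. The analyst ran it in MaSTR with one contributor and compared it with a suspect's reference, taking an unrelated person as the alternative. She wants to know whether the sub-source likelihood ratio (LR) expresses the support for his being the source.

The peak pattern indicates a single donor, so the suspect has only one position to occupy. To see why that matters, start with how a profile forms.

Each donor deposits a whole genome and therefore supplies the same component at every locus. Let LR(i,l) be the ratio with the suspect in position i at locus l. For independent loci, the evidence for that position is Πₗ LR(i,l). With N unrelated unknown donors, each position is equally likely beforehand, giving:

LR = (1/N) × Σᵢ Πₗ LR(i,l)

MaSTR calls this the Overall LR, and it has been labelled "sub-sub-source". Its Simple, or "sub-source", LR multiplies locus results without tracking position, which probably lets someone fit different components at different loci. In mixtures, especially those modelled with a surplus donor, it can exceed 1 for non-contributors.

Now set N = 1. The sum has one term, leaving Πₗ LR(1,l), the ordinary product across loci. With no second component to switch to, the two definitions coincide. The analyst can complete her routine review and report the sub-source LR as usual.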